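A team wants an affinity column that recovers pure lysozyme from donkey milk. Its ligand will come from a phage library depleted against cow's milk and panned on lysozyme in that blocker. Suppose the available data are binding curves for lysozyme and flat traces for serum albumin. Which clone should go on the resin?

Panning rewards lysozyme binding, while depletion removes only some unwanted binders. Survival therefore cannot establish rejection of α-lactalbumin, lysozyme's milk homologue, and neither can ignoring unrelated albumin. Indeed, milk-panned clones on an oligomer-prone scaffold can bind immobilised, calcium-depleted α-lactalbumin about as tightly as lysozyme, so this column risks capturing both.

The missing quantity is the ratio of dissociation constants, Kd(α-lactalbumin)/Kd(lysozyme), where one means no preference. Measure it for every lead, using bovine α-lactalbumin and the native donkey protein in the feed's calcium state. Couple only a clone whose preference is sufficient at the feed's concentrations.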